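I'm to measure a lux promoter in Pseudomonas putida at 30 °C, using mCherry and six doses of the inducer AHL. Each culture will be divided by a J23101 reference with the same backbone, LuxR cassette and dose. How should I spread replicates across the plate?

Half those wells would hold a standard that receives the treatment. If a standard responds, every ratio inherits a bias that replication can't remove. In protein pull-downs, binding can keep more bait on the beads, so dividing captured partner by recovered bait flatters weak binders.

My standard is J23101, which LuxR and AHL together can repress in E. coli. In Pseudomonas that's only a suspicion, but it would make my promoter look too strong.

So the first replicates go to J23101 with and without LuxR, each with and without AHL, beside a second constitutive promoter. A drop confined to J23101 and needing both would indicate specific repression. For the main plate, I'll replicate one reference with LuxR and solvent only, and divide every dose by that.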